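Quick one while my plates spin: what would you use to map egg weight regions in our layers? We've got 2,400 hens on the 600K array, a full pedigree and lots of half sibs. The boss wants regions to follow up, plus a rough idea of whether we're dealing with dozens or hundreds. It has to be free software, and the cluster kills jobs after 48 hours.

I'd use BayesCπ in JWAS, a free Julia package, and summarize the results in 1 Mb windows. Fitting all SNPs together handles much of the family structure and gives you both regions and a rough sense of their number.

1. Filter in PLINK at 95% call rate and 1% minor allele frequency, then prune near duplicates (r² above 0.95). Handle Z separately, since hens have one copy.
2. Use each hen's mean egg weight over a common age range, fitting hatch, house and line as needed.
3. Time 1,000 iterations and size jobs to about 36 hours. Aim for four separate chains of 50,000, discarding 10,000, and prune harder if they won't fit.
4. Shortlist windows explaining at least 1% of genetic variance, prioritizing those that exceed that threshold in most samples. Check neighbors, since one QTL can spread across several.
5. For dozens versus hundreds, count the windows needed to explain 80% of genetic variance in each sample. Repeat under another prior and quote only the order of magnitude.

If you get the count from a window mixture model instead, use about 50,000 evenly spaced SNPs and one common effect variance. At 600K, nearly every window can look active, probably from fitting noise. Either count may be inflated with 2,400 hens, so check it by simulating 30 and 300 QTL on your genotypes.

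Run GCTA's leave-one-chromosome-out mixed model GWAS alongside JWAS. It finishes within hours, supplies p-values and is your fallback if the chains disagree. GCTB's BayesR is a good alternative if you'd rather avoid Julia.

The chromosome 4 region around NCAPG and LCORL is a handy positive control, though it may be fixed in your line.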